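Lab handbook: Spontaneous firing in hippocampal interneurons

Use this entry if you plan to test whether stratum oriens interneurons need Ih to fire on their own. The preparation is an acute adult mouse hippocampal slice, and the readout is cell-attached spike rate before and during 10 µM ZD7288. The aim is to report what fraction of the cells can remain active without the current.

1. Set the exposure from the current itself. A routine 10 to 20 minute application can leave Ih partly intact, and firing under partial block does not demonstrate independence. In superficial dorsal horn neurons of 500 µm adult mouse spinal slices at 22 °C, this concentration can take well over an hour to block nearly all of it. Ninety minutes works there, but hippocampal timing may differ.

2. Voltage-clamp a few interneurons in drug and a few in vehicle, initially allowing 90 minutes. Use the depth, temperature and flow intended for the main experiment. The spinal delay has no confirmed explanation, so a thin slice or warm bath is no guarantee of speed.

3. Hold at −62 mV and deliver a 1.5-second step to −132 mV at five-minute intervals. Subtract instantaneous from steady-state current to isolate the slowly activating Ih.

4. Select a time when Ih is almost absent in drug but remains stable in vehicle. The vehicle cells keep you from mistaking rundown for block. If this point comes early, a shorter exposure is justified.

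5. Start each firing experiment with 30 minutes of 5 µM NBQX and 20 µM picrotoxin, taking the control rate from the last five. This keeps the effect of those blockers out of the ZD7288 comparison.

6. Add ZD7288 for the selected time without withdrawing the blockers. Measure over the last five minutes, when block is greatest, and score rates of 20% of control or less as inhibited. Exclude evoked spikes, which the drug can increase in spinal preparations.

7. Record firing in vehicle for just as long, since activity can fade unaided. Treat drug-associated silence as supporting evidence for Ih dependence, because off-target effects remain possible.

8. Report a cell as resistant only if it stays above the threshold after the full exposure chosen in step 4.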